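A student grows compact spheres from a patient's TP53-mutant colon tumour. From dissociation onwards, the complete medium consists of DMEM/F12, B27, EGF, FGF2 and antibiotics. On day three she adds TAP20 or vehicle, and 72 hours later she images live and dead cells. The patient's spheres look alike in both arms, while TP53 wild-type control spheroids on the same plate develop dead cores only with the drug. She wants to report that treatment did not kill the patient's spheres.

A dead-cell stain reflects the drug together with everything else in the medium, including any supplement added to keep cells alive.

**1. Does anything in her medium call for a repeat?**

No. The concern arises with the ROCK inhibitor Y-27632, which can suppress the core death otherwise seen within three days of GCN2 inhibition. A negative obtained with it needs repeating with vehicle and drug, each with and without the supplement. That effect has limited support and labs report mixed results, so anyone using the supplement should check their own cultures. Her recipe has never included it. She has nothing to wash out and can analyse the existing plate.

**2. How should she analyse it?**

She should confirm that the arms began with similar sphere size and compaction, then outline cores and rims separately. For each region, she calculates corrected dead-cell fluorescence as integrated density − (object area × mean background), and compares drug with vehicle within each culture. Cleaved caspase-3 staining can establish that the control's death is apoptotic. Rich medium is appropriate, since nutrients become scarce inside compact spheres anyway. Restricting glutamine would be exploratory, because GCN2 inhibition kills starved cells in some labs and protects them in others.

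**3. What can she conclude?**

If the measurements match the images, she can report no killing at this dose over 72 hours. The responsive control shows that the assay works, and the negative fits the apparent need for functional TP53, although it does not prove that the mutation is responsible. To verify drug activity in the patient's own cells, she can check that TAP20 blocks ATF4 induction during starvation. Any claim about proliferation needs a separate growth measurement backed by knockdown, since GCN2 can support growth independently of ATF4. Her statement about killing stands.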